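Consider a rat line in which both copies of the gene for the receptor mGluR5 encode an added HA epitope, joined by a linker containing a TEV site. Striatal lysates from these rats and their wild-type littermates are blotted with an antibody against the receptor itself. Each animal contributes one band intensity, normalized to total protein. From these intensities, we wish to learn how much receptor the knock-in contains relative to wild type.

Within the linear range, signal equals abundance A times detection efficiency d. The ratio of mean signals is therefore

R = (A_KI / A_WT) × (d_tagged / d_native).

Reading R as abundance assumes that the second factor is one. Yet even a small tag can smear a band and lower that factor. Loading normalization leaves it untouched, and adding rats only makes a biased ratio more precise.

Cutting off the tag after lysis preserves abundance while making the two receptors nearly identical. Their efficiencies should then cancel:

R_cleaved ≈ A_KI / A_WT.

This dictates the experiment. Split lysates of both genotypes, prepared without SDS, heating or cysteine alkylators, into TEV and mock incubations. Then denature, blot together for a retained epitope, and quantify whole band regions. Cancellation requires complete cleavage, shown by lost tag signal and one band near wild type. Unchanged wild-type signal checks that the protease spares the receptor.

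Report R_cleaved with a confidence interval across rats. Recovery to about one reveals an artifact, while a low value suggests true reduction. Experimental support covers only one protein, so verify by immunostaining.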